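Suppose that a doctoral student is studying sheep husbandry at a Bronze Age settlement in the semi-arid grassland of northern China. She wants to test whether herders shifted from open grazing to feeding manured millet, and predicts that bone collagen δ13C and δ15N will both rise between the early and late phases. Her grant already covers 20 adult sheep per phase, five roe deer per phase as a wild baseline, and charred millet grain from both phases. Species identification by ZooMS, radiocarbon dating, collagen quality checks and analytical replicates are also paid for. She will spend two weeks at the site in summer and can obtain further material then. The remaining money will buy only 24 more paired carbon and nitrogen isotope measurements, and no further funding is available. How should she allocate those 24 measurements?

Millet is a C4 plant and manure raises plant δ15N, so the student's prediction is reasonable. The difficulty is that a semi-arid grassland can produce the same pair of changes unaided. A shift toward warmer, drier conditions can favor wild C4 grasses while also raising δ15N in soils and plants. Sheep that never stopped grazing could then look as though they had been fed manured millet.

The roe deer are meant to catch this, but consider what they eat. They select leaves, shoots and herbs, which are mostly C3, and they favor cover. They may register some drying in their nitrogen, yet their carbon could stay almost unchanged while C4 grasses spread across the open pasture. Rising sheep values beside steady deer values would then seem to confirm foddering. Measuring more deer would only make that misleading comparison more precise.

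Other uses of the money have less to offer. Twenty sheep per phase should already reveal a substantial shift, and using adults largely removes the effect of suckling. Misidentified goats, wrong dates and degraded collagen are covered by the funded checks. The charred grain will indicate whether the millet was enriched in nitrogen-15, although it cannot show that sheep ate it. The deer give at least a partial check on drying, but nothing yet describes the wild forage. Do its C4 and C3 plants have the same δ15N when they grow side by side? If the C4 plants are higher, simply eating more of them would raise both isotopes, with no manure and no change in climate. Findings on this are mixed between regions, so it is a risk she must check locally. Modern plants suit that question, because she needs the difference between neighbors rather than their absolute Bronze Age values.

She should spend all 24 measurements on wild plants during her summer visit. At each of six unmanured, unfertilized patches, she should collect two C4 and two C3 samples of species that sheep eat, covering grasses and forbs. The average difference within patches, multiplied by the rise in C4 intake estimated from collagen δ13C, gives the approximate nitrogen rise expected from grazing alone. Only a rise clearly beyond that, allowing for uncertainty, would point toward manured millet.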